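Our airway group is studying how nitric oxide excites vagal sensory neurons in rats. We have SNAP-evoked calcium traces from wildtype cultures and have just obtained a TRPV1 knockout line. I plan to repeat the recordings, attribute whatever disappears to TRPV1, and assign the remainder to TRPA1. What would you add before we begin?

Add wildtype cultures treated with 1 µM BCTC three minutes before SNAP. In mouse sensory neurons, losing TRPV1 can take almost the whole TRPA1 response with it, even though mustard oil still works, so your subtraction could overcredit TRPV1. The evidence is slim and differs by lab and agonist, so pilot this in your rats, comparing response sizes and counts. If blockade spares responses that deletion removes, try ten minutes of 100 µM forskolin with 50 µM m-3M3FBS. Restored knockout responses that a TRPA1 antagonist blocks would suggest that TRPV1 normally supports its partner.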